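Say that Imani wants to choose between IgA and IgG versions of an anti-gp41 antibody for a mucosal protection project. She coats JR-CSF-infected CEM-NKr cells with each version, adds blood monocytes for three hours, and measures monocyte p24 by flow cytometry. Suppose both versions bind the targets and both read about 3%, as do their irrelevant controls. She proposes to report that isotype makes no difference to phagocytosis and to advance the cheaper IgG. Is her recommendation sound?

Most people would first raise the antibody concentration and repeat the run. That leaves the main suspect in place. With primary monocytes, infected CEM-NKr cells can yield no measurable phagocytosis even when the antibody is active. Two background readings cannot show that the isotypes are equivalent.

Because this varies from one laboratory to another, Imani should test the line beside infected primary CD4+ T cells, using one monocyte preparation and a known active antibody. She should keep a target on which that antibody beats its irrelevant control, or go straight to primary cells if she can't test both.

She can then titrate both isotypes over 0.05–1 µg/mL. Each well gets 30,000 targets, coated for 30 minutes, followed by 90,000 labeled monocytes for three hours, all at 37°C. After gating on no-antibody wells, she should subtract each isotype's own irrelevant control from its percentage of p24-positive monocytes.

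IgG can be weaker than matching IgA with monocytes, so a real difference may be hidden here. She should withhold the recommendation and choose from the new curves.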